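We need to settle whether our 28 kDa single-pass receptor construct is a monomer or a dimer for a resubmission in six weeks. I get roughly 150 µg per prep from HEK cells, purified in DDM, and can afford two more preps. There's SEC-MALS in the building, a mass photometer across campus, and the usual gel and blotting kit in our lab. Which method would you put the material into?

I'd put it into SEC-MALS, provided it has both UV and refractive index detectors. Conjugate analysis then separates protein from DDM, letting you distinguish 28 from 56 kDa. Mass photometry would struggle because empty micelles overlap your species.

Equilibrate a Superdex 200 Increase overnight in 0.03% DDM, check it with BSA, and inject about 100 µg in 100 µL. Use dn/dc values of 0.185 mL/g for protein and about 0.133 for DDM, and account for any glycans. Spend the second prep on a repeat and a threefold dilution to look for dissociation.

Use the leftovers for a crosslinker titration read by western, which is also your fallback. Since DDM can separate weak transmembrane dimers, back up a monomer result with BS3 crosslinking on intact cells.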